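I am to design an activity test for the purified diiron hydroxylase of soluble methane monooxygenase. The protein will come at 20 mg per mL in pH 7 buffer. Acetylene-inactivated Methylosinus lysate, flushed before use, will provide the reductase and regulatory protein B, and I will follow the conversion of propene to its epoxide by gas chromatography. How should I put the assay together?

I can add as much hydroxylase as I like, but its collaborators are capped by the lysate. When users multiply around an unchanging resource, each gets less, and quantity stops predicting function. I remember that cells made to overproduce a cystine transporter take up less than their blots suggest, probably because other transporters compete for the protein that accompanies it to the membrane.

Protein B could be my bottleneck. With the related isoprene monooxygenase, the outcome is worse than a plateau: extra oxygenase lowers the total rate, probably by tying up scarce partners. I can only suspect the same here, but one generous dose might lead me to reject active protein.

The isoprene enzyme works near 0.1 mg per mg of lysate protein and can fail at 0.25, so I'll borrow that starting point and titrate afresh. With 3.3 mg of lysate protein in each 1 mL assay, I'll test 0.08, 0.17, 0.33 and 0.66 mg, alongside inactivated lysate alone. I'll also run mock-treated lysate with and without the top dose, which should reveal any inhibition. If there is no rescue, I'll go lower, or add purified protein B in step with the hydroxylase, before recording the preparation as inactive.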